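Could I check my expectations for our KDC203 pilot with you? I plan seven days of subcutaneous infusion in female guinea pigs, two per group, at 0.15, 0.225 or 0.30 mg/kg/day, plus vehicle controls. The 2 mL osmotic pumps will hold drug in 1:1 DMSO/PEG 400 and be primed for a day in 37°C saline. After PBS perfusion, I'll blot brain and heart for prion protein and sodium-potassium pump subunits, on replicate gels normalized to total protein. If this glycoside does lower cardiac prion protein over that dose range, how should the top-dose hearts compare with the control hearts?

I first want to know whether the dose will arrive. A one-week 2 mL pump delivers roughly 240 µL a day, so a 400 g animal at the top dose needs about 0.5 mg/mL. That is a modest concentration for this solvent, 50% DMSO in PEG is within the usual pump compatibility limit, and a day of priming leaves roughly enough reservoir for the week.

Could the vehicle alter potency? I see no obvious reaction between these solvents and the glycoside, and about 5 µL of each per hour is rapidly diluted in the animal. To erase or mimic the response, the vehicle would have to change drug exposure or cardiac prion protein substantially. That seems unlikely at this rate, and the vehicle controls cover effects of the solvent itself.

I take tolerability more seriously, because guinea pigs are sensitive to cardiac glycosides and the therapeutic margin is narrow. Slow infusion avoids a bolus peak, but I would watch weight, feeding and heart rhythm, with humane endpoints set beforehand. An animal removed early would not give a comparable seven-day sample. That could cost a dose group, but it gives me no reason to predict a reversed effect in animals that finish well.

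The proposed mechanism is that glycoside-bound sodium-potassium pumps are internalized and degraded, taking neighbouring prion protein with them. The heart is readily exposed, and a week should allow ample prion protein turnover. On your premise, I therefore expect top-dose hearts to show weaker prion protein bands relative to total protein than control hearts, probably with the largest reduction of the three doses unless the response has plateaued. The targeted pump alpha subunit may fall too, although compensatory synthesis could mask that. I cannot put a percentage on the decrease, and brain need not show the same change.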